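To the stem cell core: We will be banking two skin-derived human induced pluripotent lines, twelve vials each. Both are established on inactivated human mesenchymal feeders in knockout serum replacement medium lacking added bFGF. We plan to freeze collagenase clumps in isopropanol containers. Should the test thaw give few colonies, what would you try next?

Your method takes a precaution from other culture systems. When an imported precaution disappoints, people tend to apply more of it, although under the new conditions it may be causing the loss. For you that would mean larger clumps and a dose of growth factor, which could use up both lines without improving the bank.

We would dissociate fully. In your system, Accutase single cells yield more colonies after thawing than collagenase clumps, without ROCK inhibitor, perhaps because each well provides many more potential founders. Evidence is limited, so run clumps alongside.

Give each well 1 ml of Accutase at 37°C for roughly nine minutes. Pipette gently, add 4 ml of medium, strain, spin and freeze one well per vial. Thaw onto fresh mesenchymal feeders and omit bFGF throughout, as it reduces recovery. Compare colonies around day 12, and confirm karyotype and markers before banking.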